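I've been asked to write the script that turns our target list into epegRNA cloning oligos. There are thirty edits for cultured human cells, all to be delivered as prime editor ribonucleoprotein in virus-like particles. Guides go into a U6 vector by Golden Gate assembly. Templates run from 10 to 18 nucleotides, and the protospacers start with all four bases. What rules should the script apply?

It would be easy to borrow the rules from a plasmid design tool, but that means carrying defaults from a setting of continuous supply into one with a single pulse. Surplus hides inefficiency. A shortcut that seemed free may turn out to have a price once the surplus is gone.

The default in question is to prepend G whenever the spacer lacks one. Plasmid experiments often tolerate it. In particles, where the epegRNA tends to run short first, the overhang probably makes for poorer loading into Cas9. My script would silently risk that for every target starting with A, C or T, and we'd write off the casualties as bad sites.

The extension can leave only a third to a fifth of the editing at some targets, so the rule will be that spacers are 20 nucleotides long. The script will take the 20 bases just upstream of the PAM and leave them unchanged if they begin with G. Otherwise it will output the native sequence and an alternative with the first base changed to G, because the evidence is too thin to name a universal winner. It will also assemble each plasmid virtually and flag any extra G from the overhang. For the pilot I'll request extended comparators separately, and we'll choose among the variants at matched, nonsaturating particle doses.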